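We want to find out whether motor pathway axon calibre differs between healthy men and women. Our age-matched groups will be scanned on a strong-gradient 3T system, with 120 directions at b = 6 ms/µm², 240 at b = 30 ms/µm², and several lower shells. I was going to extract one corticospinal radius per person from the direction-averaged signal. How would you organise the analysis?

Compute a spherical-variance radius as well as your spherical-mean radius, and compare the two before comparing the sexes. They ought to be equal under the cylinder model, but in healthy corticospinal tracts the mean version is usually about a tenth larger. Both reproduce well, so your single number would look dependable even if it contained model error.

Fit spherical harmonics to order six under Rician noise. Pool the zeroth-order and second-order norms separately over well-aligned segments, estimate parallel diffusivity from b ≤ 6 ms/µm², and evaluate both closed-form radii with D₀ = 2.5 µm²/ms. Within each group, use paired tests and Lin's concordance.

Should they diverge, check that cylinder-only synthetic data return the right radius and that parallel diffusivities of 2.0–2.6 µm²/ms leave the divergence intact. If either check fails, revisit the acquisition or fitting.

Resist treating variance as the clean answer. Simulated somas drop out of it, whereas simulated astrocytes and oligodendrocytes enlarge both estimates. With a persistent mismatch, present the male-female contrast for both effective MR radii and make no cellular attribution.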